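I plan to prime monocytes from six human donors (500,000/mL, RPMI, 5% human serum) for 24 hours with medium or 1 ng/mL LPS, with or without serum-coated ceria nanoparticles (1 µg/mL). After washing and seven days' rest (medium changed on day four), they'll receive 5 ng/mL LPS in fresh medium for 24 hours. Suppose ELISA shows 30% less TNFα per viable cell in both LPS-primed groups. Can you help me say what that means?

In this kind of assay, the first exposure activates the monocytes, the rest lets that response subside, and the challenge shows whether their responsiveness has been lastingly altered. TNFα is an early cytokine: production peaks within hours of LPS exposure and then largely shuts down. LPS priming commonly leaves cells less able to produce it a second time.

Could secretion left over from priming be mistaken for memory? It would have to continue through a wash and seven days of rest, and then contribute appreciably in the fresh challenge medium. That is unlikely after 1 ng/mL LPS. It would also add TNFα to the primed wells, whereas you see less, so it cannot explain the decrease. Expressing the result per viable cell already accounts for a simple loss of cells.

Provided the decrease is consistent in paired comparisons across your six donors, it indicates partial endotoxin tolerance, a form of innate immune memory. A similar decrease with and without ceria means that LPS priming accounts for the effect and that the particles did not detectably modify it. Comparing the ceria-only and medium-only groups will tell you whether the particles have any effect of their own.

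You could write: “LPS priming reduced TNFα release per viable cell by about 30% on rechallenge seven days later, consistent with endotoxin tolerance. Serum-coated ceria nanoparticles at 1 µg/mL did not detectably alter this response.”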